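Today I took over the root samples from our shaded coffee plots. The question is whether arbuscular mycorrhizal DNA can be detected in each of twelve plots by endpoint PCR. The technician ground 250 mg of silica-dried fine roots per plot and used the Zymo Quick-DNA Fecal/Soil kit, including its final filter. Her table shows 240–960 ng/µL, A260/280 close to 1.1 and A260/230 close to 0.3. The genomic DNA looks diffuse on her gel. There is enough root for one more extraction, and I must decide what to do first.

My instinct is to predict empty lanes and use up the spare root, but these measurements do not justify that. What matters most is how the DNA was prepared and whether it amplifies. These extracts went through an inhibitor-removal filter, and whatever still absorbs in the ultraviolet may be harmless once diluted. The target is short and present in many copies, so even a little fragmented DNA can serve. I expect bands, and I will test for them first.

I will calculate each dilution factor as the reading divided by 20, giving a nominal 20 ng/µL. That means 12-fold for the lowest tube and 48-fold for the highest. The true concentrations are probably lower, but dilutions of this size generally leave enough target in colonised roots.

Each 25 µL Taq reaction will get 2 µL of diluted extract and 1 µM each of AMV4.5NF and AMDGR. The programme is 35 cycles of 45 seconds at 95 °C, 45 seconds at 58 °C and 60 seconds at 72 °C. An extract passes if it gives a clear band around 300 bp and my no-template control is empty. I will not count faint products far below that, which are likely to be primer dimers.

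For any blank sample, I will try a stronger and a weaker dilution and add known amplifiable DNA to a duplicate. Suppression of that added DNA would indicate inhibition, while its amplification would point towards scarce target.

I see no reason to move to CTAB, which can fail despite somewhat nicer ratios, even with PVP. Proteinase K and β-mercaptoethanol predigestion can wait until someone needs purity itself.

The evidence behind my expectation is slim, so my own gel will decide. I will sequence the product to confirm its identity, and I will not assume these tubes also suit quantitative PCR or community sequencing.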